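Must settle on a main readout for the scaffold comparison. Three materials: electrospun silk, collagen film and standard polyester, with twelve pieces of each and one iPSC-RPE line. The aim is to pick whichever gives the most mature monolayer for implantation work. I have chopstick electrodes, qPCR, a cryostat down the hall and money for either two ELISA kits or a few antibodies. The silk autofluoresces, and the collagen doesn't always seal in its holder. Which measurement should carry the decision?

Let polarity staining on cryosections decide. It needs no seal, and sectioning separates the cells from the fluorescent silk beneath. TEER and VEGF ratios would both penalize collagen for a leaky holder. Even with a good seal, short VEGF collections may understate polarity on some surfaces, so spend the money on antibodies.

1. Seed all three materials together with the same coating and density, and culture for six to eight weeks. Allocate six pieces of each to sections, four to qPCR and two to piloting the method.
2. Buy antibodies to ezrin (apical), BEST1 (basolateral) and ZO-1 (junctions). Use far-red secondaries on adjacent sections, since silk is dimmest there, with a no-primary control for each material.
3. Fix in 4% paraformaldehyde for 20 minutes, cryoprotect in 30% sucrose, embed on edge and cut at 10 to 12 µm onto charged slides. Practise first, especially on polyester, which tends to separate from the cells.
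4. Score the percentage of scaffold length covered by a single layer with apical ezrin and basolateral BEST1. To quantify polarity, divide mean basolateral by mean apical BEST1 intensity after subtracting background, looking for values above one. Use coded images from five preset positions, counting each piece as one replicate.
5. Support this with qPCR for RPE65, BEST1, RLBP1 and LRAT, plus ACTA2 for dedifferentiation. This is also your fallback if sectioning fails.

Use TEER only to follow well-sealed pieces over time. If two materials tie, choose the one that better survives loading into your delivery instrument, and confirm the winner with a second differentiation.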